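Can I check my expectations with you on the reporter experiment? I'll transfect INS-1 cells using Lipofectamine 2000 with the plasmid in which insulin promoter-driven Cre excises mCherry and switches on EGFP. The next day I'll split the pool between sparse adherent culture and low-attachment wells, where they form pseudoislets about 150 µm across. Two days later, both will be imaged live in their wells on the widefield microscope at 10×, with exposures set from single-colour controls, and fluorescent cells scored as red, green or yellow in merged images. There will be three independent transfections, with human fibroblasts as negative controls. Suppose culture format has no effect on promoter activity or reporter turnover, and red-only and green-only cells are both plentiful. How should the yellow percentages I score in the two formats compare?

Let's imagine we finish with more yellow cells in pseudoislets, clean controls and three agreeing transfections, yet the biology is identical. Where could that difference have entered? Splitting one pool equalises delivery. Some cells will really be yellow, because mCherry lingers after excision or only some plasmid copies recombine, but under our assumption that fraction is the same in both formats.

That leaves the step where we turn a yellow patch into a yellow cell. In sparse culture, we mostly look through one cell at a time. A 150 µm pseudoislet is roughly ten to fifteen cells deep at its centre, and widefield imaging collects light from that whole depth, with scattering adding further blur. A red cell above a green one can therefore merge as yellow. Single-colour controls check bleed-through and fibroblasts check promoter specificity, but neither tests this overlap.

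Would it happen often enough to matter? If we suppose just one cell in ten is green-only, a red cell with ten others along its line of sight has roughly a 65% chance of overlapping at least one. Not every overlap will be bright enough to fool us, but with both colours plentiful, many will.

We should therefore expect a higher scored yellow percentage in pseudoislets, probably substantially higher, with no real change in double-positive cells. To compare formats, we should dissociate both identically and score single cells by imaging or by flow cytometry with doublet exclusion. Confocal sections with a nuclear stain would also work for the outer layers. Measured that way, the percentages should agree.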